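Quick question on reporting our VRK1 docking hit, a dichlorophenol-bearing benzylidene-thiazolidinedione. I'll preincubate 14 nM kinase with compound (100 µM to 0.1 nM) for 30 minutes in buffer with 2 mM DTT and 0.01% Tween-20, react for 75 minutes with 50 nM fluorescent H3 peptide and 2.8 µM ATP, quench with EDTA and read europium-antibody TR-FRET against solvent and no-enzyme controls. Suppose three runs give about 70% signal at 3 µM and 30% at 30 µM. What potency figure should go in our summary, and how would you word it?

I'll start with the arithmetic. Signals of 70% and 30% lie symmetrically around half, so the midpoint is the geometric mean of 3 and 30 µM, about 9.5 µM. The implied Hill slope is roughly 0.7, a little shallow but unremarkable from two points, and 14 nM enzyme is far too little to deplete the compound.

Could I get that curve with no inhibition? The readout depends on UV excitation of europium and transfer to a red-emitting acceptor, and this conjugated phenol could absorb some excitation light. Halving the signal would take an effective absorbance of about 0.3. At 10 µM over a few millimetres, I estimate roughly 0.05–0.1 before any dilution by the quench, and the usual acceptor-to-donor ratio largely cancels that. The compound should absorb essentially nothing at 615–665 nm, and time gating removes its own fluorescence. Optical interference is therefore unlikely to explain the curve, and adding compound after the EDTA would be an easy confirmation.

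I also wonder about nonspecific inhibition, since this scaffold can aggregate or act as a Michael acceptor. But Tween-20 suppresses colloidal inhibition, which often gives steep curves, and 2 mM DTT is in 200-fold excess at the midpoint over what is a weak, generally reversible electrophile. Nothing here points to either mechanism, although an activity assay alone can't establish the docked binding site.

I'd report an IC50 of about 10 µM, using the full-curve fit and its uncertainty for the final figure. My wording would be: "The compound inhibited VRK1-mediated H3 peptide phosphorylation with an IC50 of approximately 10 µM in a TR-FRET assay (three runs, 2.8 µM ATP, 30-minute preincubation)." I'd describe it as a modestly potent biochemical hit whose binding mode is predicted by docking.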